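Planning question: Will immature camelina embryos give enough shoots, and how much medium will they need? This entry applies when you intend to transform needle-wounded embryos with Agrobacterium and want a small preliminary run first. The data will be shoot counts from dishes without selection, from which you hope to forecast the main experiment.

**Likely mistake.** Leaving out the bacteria and subtracting an allowance for infection can make a good explant look poor. In Cam139 with LBA4404/pSB1, pricked and inoculated embryos produce over double the shoots of those only pricked. Inoculating unpricked embryos brings no gain. Measure the response afresh for other lines or strains.

**Remedy.** Put both wounding and inoculation in the preliminary run.

1. Assign replicate dishes to the complete treatment and to pricking alone.
2. After three days of pre-culture, prick each hypocotyl in three to five places with a 0.3 mm needle.
3. Immediately inoculate the complete-treatment group at OD600 0.3, under a 450 mbar vacuum for three minutes.
4. Co-cultivate in darkness for 48 hours at 21°C. Both inoculation and co-cultivation media need 150 µM acetosyringone.
5. Regenerate all groups with 150 mg/L Timentin, omitting hygromycin.
6. Score shoots per starting embryo at ten weeks. Provisionally allow three for the complete treatment.

**If you need the cause.** It remains unresolved. Add pricked embryos given identical media and handling without bacteria. A gain of live inoculation over this mock belongs to the bacteria, and a gain of the mock over pricking alone belongs to media or handling. Ignore differences within the scatter among dishes. If live inoculation fails to beat pricking alone, expect no boost, but still plan from the inoculated yield.

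**If you need transgenic numbers.** Extra shoots are not proven to mean extra transformants. Select a separate batch on hygromycin, at 50 mg/L for two weeks and then 25 mg/L for two. Stop before rooting, since continued selection leaves few or no transgenic plants. Screen all survivors, as most are not transgenic. Expect one transgenic plant per ten to twenty embryos.

Prepare unselected medium from the complete-treatment count, and set embryo numbers from the screened batch.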